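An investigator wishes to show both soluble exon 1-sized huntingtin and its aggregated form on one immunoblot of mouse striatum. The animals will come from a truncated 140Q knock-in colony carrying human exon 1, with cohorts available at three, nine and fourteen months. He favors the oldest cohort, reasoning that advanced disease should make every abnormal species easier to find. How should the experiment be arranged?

Two choices largely determine success. The first is to probe with mEM48, starting at 1:50, which recognizes both forms. The polyglutamine antibody 1C2 leaves the soluble fragment undetected in such mice, long though their repeat is. The second is to include young tissue. As aggregates build up in striatum, the soluble band weakens. It remains visible at nine months but can disappear by twelve, so the oldest cohort could show aggregates alone.

Prepare whole lysates by sonication in RIPA buffer and resolve them on a 4-20% Tris-glycine gradient. Keep the stacking region attached, because the aggregates stay there. Transfer to nitrocellulose rather than PVDF, which can lose the small species selectively.

Laboratories have not obtained uniform results, and a local check is needed. Probe paired strips with mEM48 and 1C2, each bearing young knock-in, wild-type and diluted repeat-matched exon 1 lysates. The true band travels with the exon 1 standard, at roughly 50 kDa in this system, and does not appear in wild type. Use the three-month animals to demonstrate soluble protein, and run the older ones beside them for aggregates.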